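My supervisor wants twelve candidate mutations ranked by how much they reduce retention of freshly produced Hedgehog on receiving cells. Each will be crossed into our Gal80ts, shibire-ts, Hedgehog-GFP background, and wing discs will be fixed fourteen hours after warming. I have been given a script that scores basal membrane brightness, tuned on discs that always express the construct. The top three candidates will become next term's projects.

Before ranking anything, I need a readout that contains the new protein. Basal membrane buildup follows constitutive expression. Our induction starts with the block, so I expect apically biased puncta instead, and this script could end up ranking background. I will collect whole-depth stacks through the lumen every 0.5 µm, set particle thresholds on uninduced discs, and score puncta at receiving-cell surfaces at every depth. Since the apical preference has only qualitative support, I will check side views of induced and constitutive controls before starting the crosses.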